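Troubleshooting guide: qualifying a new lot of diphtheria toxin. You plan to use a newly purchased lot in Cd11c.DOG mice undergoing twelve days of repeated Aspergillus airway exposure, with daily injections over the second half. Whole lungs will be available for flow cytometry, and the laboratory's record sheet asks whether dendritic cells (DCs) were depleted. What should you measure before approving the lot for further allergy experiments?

Judge the lot on separate counts of XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ inflammatory DCs. Active toxin lowers the first two here while the third rises, so total MHCII+CD11c+ and CD11b+ DC counts do not fall. Relying on either would make you reject a good lot.

Remove macrophages using MerTK and Siglec-F, without discarding all CD64+ events. Record subset numbers, proportions and totals against wild-type mice given the same exposures and the same lot.

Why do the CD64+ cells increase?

The cause is unknown. They might be new recruits, or some cDC2s might survive, losing Mgl2 and acquiring CD64. It is clear that their increase offsets the conventional losses in the broad gates, but a lower Mgl2+ count does not prove that all those cells died.

For confirmation, look for loss of plasmacytoid DCs and alveolar macrophages as well as cDC1s. Interstitial macrophages normally remain. If cDC1s and alveolar macrophages survive, investigate the lot, dosing and genotype. If conventional subsets decline as CD64+ DCs increase, approve the lot and record both changes.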